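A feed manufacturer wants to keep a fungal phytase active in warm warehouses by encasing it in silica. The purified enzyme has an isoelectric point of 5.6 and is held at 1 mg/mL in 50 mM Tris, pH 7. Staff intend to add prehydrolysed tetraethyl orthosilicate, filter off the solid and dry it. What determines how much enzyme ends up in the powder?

The isoelectric point lies below the buffer's pH, so this phytase is negatively charged. Growing silica is also negative. Attraction is therefore probably weak, and particles that stay small pass through the filter, leaving essentially no powder. Magnesium can add solid while capturing little enzyme, so the yield must come from a protein balance. Input equals trapped plus free protein, which gives capture = 1 − (protein mass in supernatant and wash)/(input mass).

Use 50 mM glycine at pH 7.4 instead, which can capture nearly everything. That choice rests on limited experience rather than theory, so measure capture in 1 mL first.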